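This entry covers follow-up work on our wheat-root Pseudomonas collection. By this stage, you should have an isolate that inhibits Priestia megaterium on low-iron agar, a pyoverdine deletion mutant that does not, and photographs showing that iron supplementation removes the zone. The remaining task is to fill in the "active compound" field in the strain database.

1. Test purified pyoverdine at doses spanning the isolate's own production. This matters most because deletion and iron disable the same pathway and may both remove another antimicrobial. Load filtered supernatant onto C18, wash with water, elute with 70% acetonitrile and evaporate. Verify purity by HPLC, since contaminants may be active. Use the original indicator and agar, with solvent and iron-saturated controls.

2. Compare pyoverdine and activity in glucose minimal medium, casamino acids and any inactive mutants. High production without inhibition suggests pyoverdine is insufficient. Assay extracts on one agar to keep sensitivity constant.

3. Fractionate parent and mutant to locate the activity. Extract cells and supernatant with ethyl acetate, saving the aqueous phase for its pyoverdine. Take reversed-phase HPLC to 100% acetonitrile and hold, because some inhibitors elute only then. Test all fractions.

4. Delete other candidate pathways, such as lipopeptide synthesis, since a partly reduced zone suggests multiple contributors.

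5. Enter "pyoverdine" only if realistic doses reproduce the inhibition and activity purifies with it. Otherwise, enter "unidentified" and note the requirement for the gene and low iron.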